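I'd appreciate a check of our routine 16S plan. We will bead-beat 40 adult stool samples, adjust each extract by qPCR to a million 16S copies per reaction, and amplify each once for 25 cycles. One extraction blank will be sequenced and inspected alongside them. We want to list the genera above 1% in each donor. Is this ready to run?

Whenever one blank speaks for a whole batch, I ask what it could miss. Reagent DNA present at about a copy per reaction reaches tubes at random, so it can show up in a sample and leave the control clean. To be mistaken for a resident, though, that copy must claim a reportable share of the reads, as it can when there is little other template.

You are supplying a million copies. A genus at 1% represents roughly ten thousand of them, whereas a chance arrival represents about 0.0001%. It would fall far below your reporting line whether or not the blank caught it.

Yes, the plan is ready. Amplify each extract once, look over the blank as you normally would, and report the genera above 1% for each donor.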